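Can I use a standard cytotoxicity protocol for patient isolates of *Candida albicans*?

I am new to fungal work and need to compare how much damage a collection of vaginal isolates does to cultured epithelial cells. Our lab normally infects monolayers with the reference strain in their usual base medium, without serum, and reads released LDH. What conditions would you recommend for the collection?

If that base medium is DMEM, replace it with RPMI-1640 for the infection. The fungus has to form hyphae to injure the monolayer, and most vaginal isolates barely do so in serum-free DMEM. The standard reference strain is an exception, which lets a protocol pass its positive control and still miss damage by much of a collection.

1. Grow the cells to confluence and keep them overnight in RPMI without serum.
2. Give each well of a 96-well plate 100 µL of fresh serum-free, phenol red-free RPMI.
3. Add 100 µL of yeasts in that same medium, allowing one yeast per 100 epithelial cells.
4. After 24 hours at 37°C in 5% CO₂, centrifuge gently and measure supernatant LDH.
5. Report 100 × (isolate − uninfected)/(reference − uninfected), using controls from the same plate.

Modest values, around 10–30%, are normal. If only the reference rises above background, look for hyphae and question the conditions before calling anything harmless. Support for this recipe is limited to vaginal isolates on A431 cells, so compare media yourself if you use another line.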